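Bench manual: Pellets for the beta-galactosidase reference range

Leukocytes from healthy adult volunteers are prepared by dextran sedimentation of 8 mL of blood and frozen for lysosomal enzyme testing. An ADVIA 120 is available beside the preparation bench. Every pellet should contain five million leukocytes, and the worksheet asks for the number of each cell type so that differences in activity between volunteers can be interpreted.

Use the analyser's baso total to portion the suspension, and determine cell types by cytospin or flow cytometry. Isolation releases neutrophil myeloperoxidase, so the automated differential reports some neutrophils as monocytes.

1. Analyse the blood before adding dextran, to preserve true donor values.
2. Sediment gently, with fixed times and minimal spinning, to limit the loss of both myeloperoxidase and lysosomal enzymes.
3. Divide five million by the baso concentration to get the aliquot volume. This nuclear channel remains reliable.
4. Reject the suspension's printed differential, flagged or otherwise. Count a stained cytospin, or use lineage markers by flow for tighter monocyte estimates.
5. Multiply the fractions by five million and note their source. Monocytes have roughly two to five times the lysosomal activity of lymphocytes, so composition affects interpretation.
6. Express activity per leukocyte, because residual red cells contribute most of the protein.

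Whole-blood fractions assume that all cell types are recovered equally. Adopt them only if they agree adequately with cytospin or flow results from your first volunteers.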